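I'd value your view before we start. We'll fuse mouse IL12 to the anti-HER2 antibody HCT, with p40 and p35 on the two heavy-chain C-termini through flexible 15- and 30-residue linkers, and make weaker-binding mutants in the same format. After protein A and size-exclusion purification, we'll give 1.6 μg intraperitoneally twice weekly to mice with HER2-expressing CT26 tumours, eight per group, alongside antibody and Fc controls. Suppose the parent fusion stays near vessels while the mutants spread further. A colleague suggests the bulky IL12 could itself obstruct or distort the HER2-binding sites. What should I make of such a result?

Let's draw the molecule first. The HER2-binding sites sit at the Fab tips, while IL12 hangs from the far end of the Fc on flexible linkers. To obstruct binding, it would have to spend much of its time folded back over those tips, or transmit a distortion through the flexible hinge. Neither is likely. The parent and mutants also carry the same IL12, so a modest penalty would be shared. To explain our result, it would have to reverse their affinity ranking, and a badly obstructed parent should spread further.

Could the parent instead be stuck because it aggregates? That would require a substantial difference between nearly identical proteins, and size-exclusion purification makes it unlikely.

Now let's consider the dose. Our 1.6 μg is roughly 8 picomoles, and only a fraction reaches the tumour, so we are probably far from saturating HER2. A tight binder gets captured by the first cells outside a vessel and may be internalised before it lets go. A weaker binder can detach, diffuse and rebind deeper in.

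We should read the result as a binding-site barrier that is relieved by lowering affinity. Your colleague's suggestion doesn't change that, and a binding comparison of the fusions and unfused antibody on HER2-expressing cells would confirm the ranking. We should measure total tumour uptake alongside distance from vessels, since very weak binders may spread well but be poorly retained. Whether wider spread improves tumour control will come from the growth curves.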